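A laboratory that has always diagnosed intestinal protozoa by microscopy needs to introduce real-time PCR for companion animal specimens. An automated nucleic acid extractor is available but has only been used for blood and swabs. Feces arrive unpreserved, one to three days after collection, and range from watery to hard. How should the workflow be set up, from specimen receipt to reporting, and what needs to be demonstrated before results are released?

Keep the extractor, but add mechanical lysis and inhibitor removal beforehand, because blood protocols open oocysts poorly and can leave even formed stools inhibited. Start with Giardia, Cryptosporidium and, for cats, Tritrichomonas foetus.

1. Record consistency, collection date and treatment, and reject litter-coated specimens. Refrigerate, extract within two days and freeze a reserve.
2. Mix and take 200 mg, or 200 µL if watery. Soften hard stools in buffer.
3. Add 1 mL of compatible stool lysis buffer and an internal control. Bead beat for two to three minutes, heat at 95°C for five, and centrifuge.
4. Extract 200 µL of supernatant with proteinase K, eluting in 100 µL.
5. Amplify 5 µL in inhibitor-tolerant mix, with an extraction blank and positive and no-template controls. Separate preparation from amplification.
6. If the internal control is over three cycles later than in that run's blank, retest at 1:10, then re-extract.
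7. Report detected, not detected or invalid, noting that detection doesn't prove disease.

If feline extracts remain inhibited, try removing lipids before lysis. In a fume hood, vortex 100 mg of unfrozen feces with 1 mL of 2:1 chloroform:methanol in resistant tubes, spin, discard the liquids as halogenated waste and dry all solids at 40°C. DNA mostly stays with the solids. The benefit alongside stool buffer is uncertain, so adopt it only if paired aliquots show less inhibition and positives amplify no later.

Before release, establish the 95% detection limit using intact cysts or oocysts in feces (20 replicates near the limit), specificity, precision, three-day stability, inhibition rate and performance across consistencies. Check carryover by alternating strong positives and blanks, especially as blood shares the instrument.

Compare ideally 30 to 50 positives per target and 50 negatives with microscopy, resolving disagreements by immunofluorescence or independent PCR. Set acceptance criteria beforehand, join a proficiency scheme, and keep flotation for parasites outside the panel.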